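A marker is only known to be specific among the things that somebody has checked. Take it elsewhere, and it may collect strangers.

Consider sorting astrocytes from adult mouse brain by their ACSA-2 staining. Accept everything above background, and your astrocytes seem to express neuronal and vascular genes. The dim events are responsible, possibly because they are other material with astrocyte membrane attached.

Put that antibody on magnetic beads, move to juvenile forebrain, and you get different company. Cells of the myelin-forming lineage come along, probably because some bear the antigen themselves. Either way, astrocytes receive credit for someone else's RNA.

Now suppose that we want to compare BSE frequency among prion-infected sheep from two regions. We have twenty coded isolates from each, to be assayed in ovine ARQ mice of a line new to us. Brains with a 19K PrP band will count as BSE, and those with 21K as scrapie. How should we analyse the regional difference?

Before choosing a test, ask what you are counting. The band is our antibody, and scrapie may be the unwanted company, since some goat scrapie produces 19K in such mice. A regional difference in scrapie could then masquerade as BSE.

Unlike the sorter, you can't just tighten the gate. Reference goat BSE itself sometimes produces 21K, and uniformity in one line doesn't guarantee it in another with identical PrP.

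So add VRQ and bovine PrP mice, and blot brains individually. Run sheep references to see whether the goat rule holds: BSE transmits less efficiently, judged by attack rate and survival, in VRQ mice than in both other lines. Then compare regions by isolates whose profiles and blots agree, listing the rest as inconclusive.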